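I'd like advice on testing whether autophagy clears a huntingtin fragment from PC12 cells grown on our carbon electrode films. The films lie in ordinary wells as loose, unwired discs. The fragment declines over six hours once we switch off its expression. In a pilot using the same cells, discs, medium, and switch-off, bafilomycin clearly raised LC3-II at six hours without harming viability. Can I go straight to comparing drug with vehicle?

LC3-II accumulates under bafilomycin because cells keep making autophagosomes while their lysosomes can no longer degrade them. A pilot showing that rise supports a block under the conditions it tested. Limited evidence suggests that passing current through a culture can largely erase the rise, which is why stimulated cells need their own validation. Your discs are unwired, however, and your pilot matches the experiment, so you can go ahead.

Switch off expression and collect a starting sample. Give the remaining wells vehicle or your piloted bafilomycin dose, then harvest at six hours. Blot for the fragment, with LC3-II and a loading control as usual, and repeat with independent cultures.

For each treatment, calculate the fraction lost as one minus the final normalized signal divided by the starting signal. If bafilomycin reduces that loss, lysosomal degradation contributes, which is consistent with autophagy. ATG7 depletion can test the route more specifically. If the loss is unchanged while LC3-II accumulates, you can reasonably read that as evidence against autophagy being the main route over this period.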